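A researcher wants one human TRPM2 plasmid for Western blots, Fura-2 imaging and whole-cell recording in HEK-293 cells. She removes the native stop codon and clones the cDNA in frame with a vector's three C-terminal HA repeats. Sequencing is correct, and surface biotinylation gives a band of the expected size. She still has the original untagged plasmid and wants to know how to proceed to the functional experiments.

**Question 1. Does the surface band show that the construct is ready?**

No. Human TRPM2 with a C-terminal triple HA tag reaches the membrane but works very poorly. Its calcium response to H2O2 nearly vanishes, and its currents are strongly reduced even at high ADP-ribose. The tag probably disturbs the adjacent NUDT9H domain, which the human channel needs for gating. Biotinylation reports location, so it misses this defect.

**Question 2. How should she change the plasmid?**

She should keep one HA copy and place a stop codon immediately after it, which largely restores function.

First, she checks that a short junction, such as a unique restriction site, joins the last channel codon in frame to the first repeat. Next, she inserts the stop after that repeat by mutagenesis. Alternatively, she can reamplify the cDNA with a reverse primer encoding one HA and a stop ahead of the cloning site. Finally, she sequences the end to confirm that the remaining repeats lie beyond the stop. Keeping all three behind a flexible linker is an untested remedy.

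**Question 3. How should she validate the new version?**

The rescue rests on imaging and few recordings, so she cannot assume full wild-type behavior. She should compare tagged, untagged and mock-transfected cells as follows.

1. Measure Fura-2 responses to 10 mM H2O2.
2. Record with 0.2 and 0.6 mM ADP-ribose, holding free pipette calcium constant, for example at 1 µM.
3. Calculate current density in pA/pF by dividing peak current by cell capacitance.
4. Repeat the biotinylation, because surface detection is established only for the triple tag. If the band is faint, optimize the blot or load more protein instead of restoring repeats.

Responses close to those of the untagged channel support using the construct. Weak responses despite surface expression suggest that the tag still disturbs gating.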